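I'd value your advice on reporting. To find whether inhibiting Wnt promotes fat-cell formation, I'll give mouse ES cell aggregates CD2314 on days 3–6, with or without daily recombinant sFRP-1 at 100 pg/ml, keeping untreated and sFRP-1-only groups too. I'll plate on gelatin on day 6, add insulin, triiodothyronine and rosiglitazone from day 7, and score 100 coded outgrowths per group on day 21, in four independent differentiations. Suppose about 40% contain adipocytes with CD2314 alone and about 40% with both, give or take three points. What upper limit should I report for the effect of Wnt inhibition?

Let's put the dose beside what it has to do. At roughly 35 kDa, sFRP-1 at 100 pg/ml is about 3 pM. Its binding to Wnts is typically in the nanomolar range or weaker, and effective culture doses are generally around a hundred ng/ml to several µg/ml. We are roughly a thousandfold short or more.

Even with a generous dissociation constant of 1 nM, we would bind only about 0.3% of the Wnt, before allowing for competing Frizzled receptors or poor penetration into aggregates. Daily additions cannot close that gap. We should therefore expect 40% in both groups whether or not Wnt matters.

Counting sets a separate limit. With 400 outgrowths per group, the binomial 95% interval on the difference is roughly ±7 points, so three points of scatter is not itself an upper bound.

We cannot report any upper limit for Wnt inhibition, because it almost certainly did not occur. We can say that 100 pg/ml sFRP-1 had no detectable effect, with an increase above roughly seven points unlikely, subject to the interval across differentiations. To test Wnt, we should titrate sFRP-1 into the µg/ml range or use IWP-2, and confirm reduced Axin2 or TCF reporter activity in the CD2314-treated aggregates.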